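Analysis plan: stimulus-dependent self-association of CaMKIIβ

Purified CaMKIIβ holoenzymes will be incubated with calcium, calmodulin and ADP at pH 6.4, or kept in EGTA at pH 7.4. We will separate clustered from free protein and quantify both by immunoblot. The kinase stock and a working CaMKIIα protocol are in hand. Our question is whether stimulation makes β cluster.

The primary outcome will be the pelleted fraction, pellet/(pellet + supernatant), after 30 min at 100,000 × g and 4 °C. The 16,000 × g spin used for α risks a false negative because β clusters mostly stay suspended, probably being smaller or less dense. Before induction, the stock will be cleared of existing aggregates for 45 min at 100,000 × g and 4 °C. Equal volumes of non-induced controls will measure background sedimentation of free holoenzyme. We will report both fractions and their ratio, and interpret a reproducible excess over background as clustering.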